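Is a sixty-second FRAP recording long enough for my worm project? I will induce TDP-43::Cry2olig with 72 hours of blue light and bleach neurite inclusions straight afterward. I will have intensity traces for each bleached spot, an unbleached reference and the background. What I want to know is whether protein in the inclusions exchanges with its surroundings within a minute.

Yes. Trouble comes when people read a flat trace as permanence, since these inclusions can look immobile for six dark hours and disappear by about twelve. That varies between labs, so anyone relying on persistence should count inclusions over time in their strain. Your question concerns only one minute, which your recording covers. Subtract background, divide by the background-corrected reference, normalize to the prebleach value and look for a rise after bleaching. Go ahead with sixty seconds and report exchange over that interval.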